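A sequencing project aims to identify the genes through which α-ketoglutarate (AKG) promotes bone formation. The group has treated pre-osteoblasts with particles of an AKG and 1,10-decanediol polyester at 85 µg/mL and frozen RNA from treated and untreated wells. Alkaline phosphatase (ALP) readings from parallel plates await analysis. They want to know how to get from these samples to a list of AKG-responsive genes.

Start from what the cells received. Each repeat unit forms from one AKG and one diol, losing two waters. Its mass is 146 + 174 − 36 = 284 with decanediol, or 256 with 1,8-octanediol. Hydrolysis returns both monomers equally, so:

Maximum diol (mM) = dose (µg/mL) ÷ repeat-unit mass.

Here that gives 0.3 mM, below the roughly 1 mM at which free decanediol slows growth. But this averages over the medium, whereas cells engulf the particles and may concentrate the exposure.

The treated-minus-untreated difference therefore includes the diol's effect, which can reverse the outcome. Decanediol particles suppress differentiation and heighten macrophage inflammation, while octanediol particles promote differentiation with little macrophage effect. These samples could yield a list reflecting injury.

It follows that tolerability should decide the diol. Before sequencing, remake the polymer from equimolar AKG and octanediol at 120 °C under vacuum for 36 hours, favoring small, more hydrophilic particles. Because the evidence is limited, confirm that ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls, then sequence those groups too.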